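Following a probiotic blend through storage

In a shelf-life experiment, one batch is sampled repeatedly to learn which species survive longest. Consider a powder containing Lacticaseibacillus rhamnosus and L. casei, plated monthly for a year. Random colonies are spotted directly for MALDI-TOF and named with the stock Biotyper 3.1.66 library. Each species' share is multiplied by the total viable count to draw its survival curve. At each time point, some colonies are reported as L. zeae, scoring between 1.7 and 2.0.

Adding these colonies to the L. casei count would probably exaggerate that species' numbers and understate those of L. rhamnosus. In this workflow, a weak L. zeae match most likely represents L. rhamnosus, even though L. casei is the nearer relative. Thirteen reference spectra do not ensure that L. rhamnosus is recognized as itself.

The colonies should therefore be resolved before curves are fitted. Inspect their rankings, where a high-scoring tie with L. casei tentatively favors that species, and respot with 70% formic acid. Test first with L. rhamnosus primers that exclude L. zeae and L. casei, using those species and L. paracasei as negative controls and L. rhamnosus as the positive. Confirm positives independently. Amplifiable negatives need L. casei and L. paracasei assays, then housekeeping gene or genome sequencing. If a species seems to vanish, examine pooled growth and powder by PCR.

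Support for this expectation is narrow, so verify it on the first month's isolates. Other libraries and fully extracted samples may behave differently.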